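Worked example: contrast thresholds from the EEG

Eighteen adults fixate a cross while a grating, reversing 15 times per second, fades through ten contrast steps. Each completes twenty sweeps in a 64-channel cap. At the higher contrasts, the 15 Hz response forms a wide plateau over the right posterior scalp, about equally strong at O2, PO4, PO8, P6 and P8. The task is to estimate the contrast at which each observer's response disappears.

Use the ordinary whole-head average reference. It falls short when a response is concentrated at Oz, where subtracting the mean of a small occipital cluster, Oz included, acts as a Laplacian and can cancel proportionally more shared noise than signal. This response, however, is broad and lateralized. Neighboring electrodes carry nearly equal signal, so a cluster placed on the plateau would subtract most of it.

Subtract the mean of all good channels, average the sweeps, and express each step's 15 Hz amplitude as a z-score against nearby frequencies. Read the threshold where sustained significance ends.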